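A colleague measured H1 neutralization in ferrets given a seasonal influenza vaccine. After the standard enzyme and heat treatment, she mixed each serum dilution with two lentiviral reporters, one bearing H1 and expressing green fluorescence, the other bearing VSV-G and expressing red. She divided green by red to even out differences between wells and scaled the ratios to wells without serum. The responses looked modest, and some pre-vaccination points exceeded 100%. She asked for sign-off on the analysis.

**Review:** Plot the red channel alone before this is approved. Dividing by it assumes that serum leaves VSV-G untouched, yet ferret sera can neutralize that envelope nonspecifically after receptor-destroying enzyme and heating. A shrinking denominator inflates apparent infectivity. If half the standard were lost, a true 35% would read as 70%. That could explain both the modest responses and the high baseline points.

If red falls as serum rises, abandon the ratios. Recalculate green alone as 100 × (green with serum − background) / (green without serum − background), refit the titers, and compare each animal with its own pre-vaccination bleed to assess specificity.

For future plates, try the RD114-based envelope RdPro as the standard. Its track record is short, so first test several pre- and post-vaccination sera at all dilutions under identical assay conditions. It should remain near 100%, within no-serum variability, without a concentration trend. If it also falls, investigate toxicity or general inhibition.

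Repeat this qualification for any new species. For mouse work, either envelope is a sensible starting point.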